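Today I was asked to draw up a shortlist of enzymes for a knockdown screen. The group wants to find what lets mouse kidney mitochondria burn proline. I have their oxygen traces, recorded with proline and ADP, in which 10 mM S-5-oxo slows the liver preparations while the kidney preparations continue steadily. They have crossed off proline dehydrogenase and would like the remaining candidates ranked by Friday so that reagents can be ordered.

Before ranking anything, I have to put proline dehydrogenase back. These traces are what I would expect with that enzyme working in both organs, because 10 mM S-5-oxo curbs liver respiration yet hardly touches kidney. We could spend months hunting for a second route that we have no reason to propose.

The deciding experiment uses tetrahydro-2-furoic acid (THFA), which inhibits in either tissue. I'll ask for fresh kidney and liver mitochondria on 5 mM proline plus 2 mM ADP, with no other fuels, and compare vehicle against 2, 5 and 10 mM THFA. Proline has to be identical throughout, or competition will distort the dose response. I'll also check that proline-driven polarization tolerates rotenone and atpenin A5, disappears with myxothiazol and is weakened by THFA.

If kidney passes those checks, my recommendation is to target proline dehydrogenase and shelve the broad screen. I'd reopen the search only if substantial respiration remained with the enzyme demonstrably inhibited. The S-5-oxo discrepancy is known from just one laboratory, so our own paired runs are worth the day.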